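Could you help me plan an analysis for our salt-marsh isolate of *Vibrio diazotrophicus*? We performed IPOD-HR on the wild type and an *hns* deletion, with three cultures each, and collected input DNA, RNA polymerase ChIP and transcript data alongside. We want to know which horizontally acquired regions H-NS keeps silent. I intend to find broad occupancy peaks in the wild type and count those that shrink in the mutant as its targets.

I would change both criteria, because your targets may be valleys that fill in when H-NS is removed. A silencer can reduce the recovery of its DNA at the interphase. In the related *V. cholerae*, acquired AT-rich DNA overlapping H-NS often runs negative over long distances, whereas the peaks cover GC-richer DNA with an excess of metabolic genes. Your plan would miss every such valley, however lenient the peak threshold.

First, define domains of both signs in the wild type. Smooth its robust z-scores with 256 bp and 512 bp windows. As a starting rule, a seed is at least 1,024 bp whose median on the 512 bp track exceeds the 256 bp track's 90th percentile, or its 75th for permissive calls. Lengthen seeds while the median clears that value, ending at any zero crossing. Then multiply the scores by −1 and redo everything, including the percentiles. Do not merge the two sets.

Second, authenticate the valleys. They must be visible in the IPOD-to-input comparison before any polymerase signal is removed, because that correction can push strongly transcribed genes below zero. For either sign, insist on low transcription, concordant replicates and sufficient uniquely aligned input. Leave ambiguous repeats unscored.

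Third, ask which set looks like H-NS territory. Compare each with the rest of the genome for AT content, mobile elements and any established binding sites, using length-matched permutations before any filtering by composition. Check known silenced islands by eye too. I expect the negative set to fit better, but carry both forward.

Finally, lay the wild-type boundaries over the mutant data. Your main evidence is more polymerase and more RNA. Do not require IPOD scores to fall, since relief of depletion raises them. Examine each domain, because a few can be derepressed while the mean hardly changes.

That last test matters because the physical explanation remains unproven, and the *V. cholerae* interpretation leans on another strain's ChIP-seq. Your mutant can show whether it holds in your isolate.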